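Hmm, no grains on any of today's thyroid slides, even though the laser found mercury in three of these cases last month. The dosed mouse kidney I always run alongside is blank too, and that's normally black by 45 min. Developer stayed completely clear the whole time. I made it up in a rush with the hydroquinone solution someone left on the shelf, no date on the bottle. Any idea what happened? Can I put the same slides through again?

The old hydroquinone is the likeliest culprit, and yes, the slides can usually go through again. Hydroquinone oxidises in solution and stops reducing silver. A blank kidney control means the run failed, so today's result says nothing about your thyroid cases, and a developer that never darkened at all fits with missing reducing power. The shelf bottle may also have been the wrong strength.

The next possibility, given the rush, is that the silver was left out or underweighed. After that, consider a buffer mistake that made the mix too acidic (it should be around pH 3.5 to 3.8) or a cold bath. If you kept the developer, add a drop of saline to a little of it. White cloudiness means silver was present.

Make everything fresh. For the usual Danscher developer, mix 60 mL of 50% gum arabic, 10 mL of citrate buffer and 0.85 g of hydroquinone in 15 mL of water, then add 0.11 g of silver lactate in 15 mL just before use. Develop in the dark at 26 °C in clean glassware, with no metal forceps. Test one spare kidney section first. If it isn't black by 45 minutes, remake the buffer and try different stocks of silver salt and hydroquinone powder.

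The mercury deposits that seed the grains are very insoluble and should still be there. If the slides have only been rinsed, wash them well in distilled water and redevelop. If they went through thiosulfate, wash for 20 to 30 minutes in running water, then in several changes of distilled, because residues interfere with development and cause background. Mounted slides need the coverslips soaked off and rehydrating first, and any counterstain is best removed.

Include today's blank kidney, a fresh kidney section and a mercury-free negative in the rerun. If both kidneys blacken equally and the negative stays clean, you can read the thyroids. Otherwise, recut them, and confirm any important negative on a fresh section.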